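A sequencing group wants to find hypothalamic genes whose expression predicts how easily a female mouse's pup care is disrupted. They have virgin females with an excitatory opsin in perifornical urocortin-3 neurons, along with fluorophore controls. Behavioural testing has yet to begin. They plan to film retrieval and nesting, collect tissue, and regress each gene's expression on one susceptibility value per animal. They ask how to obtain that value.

A quick baseline-minus-stimulation value could label susceptible females as resistant, leaving the gene regressions to fit mostly noise. The remedy follows from what produces each observation.

Think of measured care as initial tendency, plus learning, minus suppression. Suppression itself depends on history, since one unstimulated first encounter can establish parenting that this circuit no longer overrides. No later subtraction can recover an effect that has been erased. Therefore, the first encounter must be stimulated, with no earlier familiarisation or screening. Habituate to the room and tether alone.

A within-animal contrast still needs an unstimulated reference, so that comes second, followed by stimulation again. This gives ON, OFF, ON at fixed spacing, such as daily. Because exposure teaches, restrict it to five minutes from first snout contact, with two pups aged one to four days placed opposite the home nest. Remove them promptly, and stop at once for biting. Record retrievals, latency, nest time with pups and investigation bout length, keeping non-retrievers as censored latencies.

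The deficit is expected chiefly in session three, so first test the group-by-session interaction. Then define d = OFF − second ON. Initial tendency cancels, leaving roughly suppression minus the gain from practice. Controls given identical sessions and light supply the practice term, so d − mean control d estimates suppression. Divide by s, the pooled within-group standard deviation of d:

z = (d − mean control d) / s.

Calculate this for fraction retrieved and fraction of time in the nest with pups, and average the two. Higher values mean greater suppression.

Before sequencing, confirm that controls improve and compare groups during OFF, where carryover would reduce d. This unvalidated score should vary more in stimulated females, agree with latency changes, and not be explained by locomotion, opsin expression or fibre position. It mixes acute and cumulative effects. The premise about order has limited support, which piloting both orders can check.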